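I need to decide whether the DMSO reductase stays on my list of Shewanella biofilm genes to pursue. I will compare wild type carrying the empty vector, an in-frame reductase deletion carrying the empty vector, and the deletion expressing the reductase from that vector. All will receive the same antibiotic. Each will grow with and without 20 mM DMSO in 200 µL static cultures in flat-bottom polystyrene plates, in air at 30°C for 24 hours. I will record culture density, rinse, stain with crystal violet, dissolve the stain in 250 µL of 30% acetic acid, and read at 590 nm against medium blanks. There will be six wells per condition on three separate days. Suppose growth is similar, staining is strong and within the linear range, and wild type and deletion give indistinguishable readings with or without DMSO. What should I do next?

Similar growth means that a difference in cell number is unlikely to be disguising a difference in attachment, and the linear readings exclude saturation. The vector and antibiotic could both affect biofilm, but every strain shares them. DMSO can affect membranes as well as serve as an electron acceptor, yet at 20 mM it is only about 0.14% by volume, and I have cultures without it. With six wells on three days, I believe that total retained stain is about the same.

But where in the well would this enzyme matter? Shewanella uses DMSO when oxygen runs short. A static culture in air has oxygen at its surface, while respiration can exhaust it lower down. Cells attached at the meniscus should therefore have little need for the reductase, whereas those on the floor may depend on it. Similar culture densities do not exclude that, since aerobic growth near the surface could supply most of the cells.

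Crystal violet stains both populations, and Shewanella can build substantial biofilm at the air-liquid boundary. My 250 µL of acetic acid rises above the line left by the 200 µL culture, so it dissolves any ring together with the floor deposit. If the ring held nine tenths of the stain, losing half the floor biofilm would lower my reading by only five percent. A shift of cells from floor to ring might not change it at all. I do not know the actual proportions, so this result fits both an irrelevant gene and one that matters considerably where oxygen is scarce.

Moving everything into an anaerobic chamber would be hard to interpret, because with DMSO as the sole acceptor the deletion would simply fail to grow. I will keep the gene provisionally and repeat the same comparison, imaging the rinsed floors to measure their biofilm separately. I am unsure whether a defect will appear. One that depends on DMSO and is rescued by the plasmid would justify pursuing the gene, while matching floors would let me drop it.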